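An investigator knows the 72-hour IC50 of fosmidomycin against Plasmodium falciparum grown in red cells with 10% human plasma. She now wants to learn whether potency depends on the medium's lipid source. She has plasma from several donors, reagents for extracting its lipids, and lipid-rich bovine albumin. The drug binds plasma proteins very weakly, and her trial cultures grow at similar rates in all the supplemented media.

Question 1. What should she predict when plasma lipids are removed?

Answer. She should predict an IC50 about one third as high. Parasites phosphorylate prenols from their surroundings and use them to prenylate proteins. Even 10% plasma offers enough, probably as geranylgeraniol, to weaken fosmidomycin. This route matters only when internal synthesis is inhibited, so neither healthy growth nor weak protein binding rules out a shift. The micromolar doses used for deliberate rescue are also no guide to the minimum that protects.

Question 2. How should she measure the change?

Answer. She should split every donor's plasma, delipidate one portion and dialyze out the solvent. That portion's medium needs 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Its pilot series should be centered on one third of the known IC50, with twofold steps extending sixteenfold each way, and adjusted until both plateaus show. After running the pairs together, she calculates R = IC50(whole)/IC50(delipidated) per donor and reports exp(mean of ln R). Her own ratio matters because the threefold estimate has little replication across donors and strains. It cannot be assumed for other drugs or for patients.

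Question 3. How can she test the explanation, and does any of her media exclude salvage?

Answer. None does. Lipid-rich albumin contains geranylgeraniol, and delipidated cultures may obtain prenols from red cells or incomplete extraction. To confirm salvage, she should add 5 µM geranylgeraniol to one arm and raise its drug range, allowing for roughly a fifteenfold IC50 increase in albumin medium. If obtainable, a prenol kinase knockout should show no rescue and little response to delipidation. Its range must reach much lower, allowing for around tenfold greater sensitivity in plasma, and it should stay more sensitive than its parent after delipidation. If both lines shift equally, she should investigate another cause, such as leftover solvent.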